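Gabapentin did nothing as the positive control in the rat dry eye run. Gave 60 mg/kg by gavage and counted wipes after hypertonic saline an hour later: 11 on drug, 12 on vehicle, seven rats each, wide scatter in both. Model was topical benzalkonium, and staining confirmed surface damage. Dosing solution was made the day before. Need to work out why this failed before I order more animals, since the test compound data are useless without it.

My best bet is that the assay had too little sensitization, or too much noise, to show an effect. Staining confirms damage but not pain, and 11 versus 12 with seven scattered rats doesn't exclude a modest benefit. I'll check these in order:

1. There may be no hyperalgesia to reverse. Benzalkonium can blunt corneal nerves, and gabapentin does little against normal acute nociception. I need naive or baseline counts, and if those are also near 12, I'll retune the exposure or switch to lacrimal gland excision.
2. Scoring noise may hide the effect. I'll habituate the rats, fix the saline concentration and drop volume, and count wipes for 30 seconds from blinded video against each rat's baseline.
3. One hour may be early, as oral effects often peak nearer two hours. I'll try 100 mg/kg at two hours, with an activity check for sedation.

Day-old solution is an unlikely culprit, though I'll recheck the arithmetic.

Before ordering, I'll run a crossover in any remaining rats, with three days of washout and untreated controls alongside. Topical proparacaine should nearly abolish wiping, confirming the readout works. If the rats are sensitized and gabapentin still fails, I'll try morphine at about 3 mg/kg subcutaneously as the reference, then size the next study from the observed variance.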